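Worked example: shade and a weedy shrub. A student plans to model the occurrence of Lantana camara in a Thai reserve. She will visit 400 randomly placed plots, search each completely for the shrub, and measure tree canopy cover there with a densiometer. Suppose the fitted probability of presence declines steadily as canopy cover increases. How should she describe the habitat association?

She can read the curve as it stands. Falling curves become ambiguous when the predictor is a consensus land cover score, because a low value reflects either sparse cover or disagreement among source maps. Here, canopy is measured on the ground in randomly chosen, fully searched plots. A low value therefore means an open canopy, and neither map agreement nor a collector's choice of site enters the data. She should present the fitted curve and report that, in this reserve, lantana occurs more often in open plots than under dense trees.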